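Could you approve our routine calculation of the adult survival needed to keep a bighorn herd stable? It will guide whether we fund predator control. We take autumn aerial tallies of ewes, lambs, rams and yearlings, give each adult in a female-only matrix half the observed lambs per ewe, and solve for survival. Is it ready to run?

One step transfers a rate from animals that look like breeders to animals that are breeders. Whenever the first set is larger, the transfer drops some offspring, and whatever parameter you solve for has to make up the difference.

Your recorded ewes probably include yearlings of both sexes. The survival target would then come out too high, and you could pay for predator control that isn't needed.

So make two edits first. The separate yearling tally can't rescue the ratio, since the fraction it misses is unknown and unsteady. Add all yearlings to the ewes, and divide lambs by that total to obtain R. Next, calculate female lambs as 0.5 × R × (adult females + 2 × yearling females), all at one census. The doubling stands for the unmodelled males, with no yearling reproduction implied. If independent data show unequal sexes, replace 2 with one plus the yearling males per yearling female.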